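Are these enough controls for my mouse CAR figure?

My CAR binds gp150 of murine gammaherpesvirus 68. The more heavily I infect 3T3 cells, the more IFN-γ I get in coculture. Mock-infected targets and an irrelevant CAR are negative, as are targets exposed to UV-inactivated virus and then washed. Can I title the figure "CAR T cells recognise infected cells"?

Not yet. Live infection releases gp150-bearing virions, and envelope proteins on free particles can activate CARs. Your UV control makes no progeny, so all your negatives fit that explanation too.

Test your receptor by culturing the T cells for 24 hours with several doses of purified virions and no 3T3s. Include zero-virus wells, untransduced cells and your irrelevant CAR. IFN-γ from only the gp150 CAR means particles suffice, leaving your curve ambiguous. To earn that title, show gp150 on intact infected cells and demonstrate their specific lysis.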